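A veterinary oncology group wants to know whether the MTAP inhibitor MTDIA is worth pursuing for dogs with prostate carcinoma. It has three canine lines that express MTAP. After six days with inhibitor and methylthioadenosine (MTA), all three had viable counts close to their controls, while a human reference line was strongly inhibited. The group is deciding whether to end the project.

Follow the canine lines for at least 12 days with added MTA before deciding. The reason follows from how a difference in cell number develops.

Inhibiting MTAP is thought to slow growth partly through MTA accumulation. Some cells may buffer this initially, perhaps by raising MTAP, although that explanation is only correlative. As a simple model, let controls grow at rate k. Treated cells match them until a lag L has passed, and then grow at k − d, where d depends on dose. The treated-to-control ratio R is 1 during the lag, and afterward it is:

R(t) = exp[−d(t − L)].

Reaching R = 0.5 therefore requires d = ln(2)/(t − L). The procedure follows from these relations.

1. **Exposure must outlast the lag.** Until then, even a sensitive line gives a flat curve. Afterward, progressively weaker doses reach 0.5, so no response on day 6 is compatible with a nanomolar IC50 on day 12. The human reference has its own lag and cannot validate the canine timing.
2. **MTA must be available for d to be appreciable.** Because it diffuses out of cells, test a wide inhibitor range, starting around 1 nM, at 0, 10 and 20 µM MTA. Replace medium and compounds every 48 hours.
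3. **Controls must sustain k.** Count a small aliquot for viable cells every four days and transfer the rest to larger vessels.
4. **R must reflect only the inhibitor.** On days 4, 8 and 12, divide each total by the cumulative fraction previously retained. Divide that by the equivalent value for the matching MTA-only control, and interpolate the dose giving 0.5.
5. **L is unknown.** Twelve days is a guide from a few human prostate lines, so establish the canine timing by continuing until the IC50 stabilizes and repeating erratic readings.

Quote each IC50 with its duration and MTA level, and abandon only lines that never respond over the whole course.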